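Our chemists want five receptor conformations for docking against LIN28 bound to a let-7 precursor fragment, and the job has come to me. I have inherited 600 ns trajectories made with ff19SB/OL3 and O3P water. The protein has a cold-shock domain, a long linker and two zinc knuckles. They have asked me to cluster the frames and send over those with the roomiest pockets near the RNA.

These frames come from a model, and a cavity appears whenever that model lets atoms separate, whether through normal breathing or loss of structure. O3P with ff19SB/OL3 can disorganize protein on this timescale, starting at loops, termini and metal sites. Sorting by pocket volume could hand the chemists my five most broken structures.

My first job is therefore an audit. I'll calculate RMSD separately for RNA and protein, and by domain because the linker is naturally flexible. High, broad values would worry me more than a narrow shift. I'll check residue fluctuations and zinc distances, see whether principal component loadings pile up at fraying ends, and view each candidate pocket.

The docking ensemble should come from fresh fixed-charge runs.

1. I'll mark vulnerable protein segments and RNA tertiary contacts, then build the whole complex as ff19SB/OL3 in OPC and as ff14SB/OL3 in SPC/E, with ions suited to each water.
2. I'll restrain both zincs, which can escape even in OPC.
3. Each box gets at least 10 Å of padding and 0.15 M salt. After minimization, I'll step restraints down from all solute atoms to heavy atoms, backbone and none.
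4. Four 500 ns replicas per setup come before any extension. OPC can run in NPT at 310 K with 4 fs steps and repartitioned hydrogen masses.
5. I'll repeat the audit and track interface and tertiary contacts continuously. OPC can disrupt these over microseconds, which might create another false pocket.
6. I'll count interface hydrogen bonds at under 3.0 Å and over 135°, then at under 3.5 Å and over 120°, keeping the comparisons separate. The definition alone can roughly double a count.

Only then will I cluster, favoring pockets that recur in intact complexes under both setups. If I need more variety, I'll try enhanced sampling with fixed charges. Neither water problem has been widely tested, and stability doesn't prove accuracy, so the pockets go out as hypotheses.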